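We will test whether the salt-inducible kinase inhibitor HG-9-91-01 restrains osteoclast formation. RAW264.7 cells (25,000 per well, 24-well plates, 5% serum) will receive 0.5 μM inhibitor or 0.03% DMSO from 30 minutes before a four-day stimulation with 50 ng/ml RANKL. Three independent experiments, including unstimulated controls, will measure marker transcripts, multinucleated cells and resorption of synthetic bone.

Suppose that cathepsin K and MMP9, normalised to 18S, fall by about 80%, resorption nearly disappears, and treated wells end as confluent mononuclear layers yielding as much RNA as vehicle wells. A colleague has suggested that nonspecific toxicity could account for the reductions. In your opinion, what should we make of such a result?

Your colleague's explanation deserves tracing through, because dying cells would neither fuse nor resorb, and the DMSO and unstimulated controls would still look fine. To remove nearly all resorption by killing, though, the compound would have to destroy much of the culture, leaving sparse wells and little RNA. You would have confluent layers and an undiminished yield. Cell loss alone also would not lower transcripts normalised to 18S.

The endpoint could hide a milder injury. RAW264.7 cells divide quickly, while those committing to the osteoclast fate stop dividing, so treated wells could suffer some early loss and catch up by day four. But cells that grow from 25,000 to confluence in the presence of the drug are hardly sick enough to explain an 80% fall in both markers. Selective killing of emerging osteoclasts is not strictly excluded, but nothing here points to it, and it would be a lineage-specific action. A look for dying cells on days two and three would address it.

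The step your controls really cannot see is the one from compound to target. HG-9-91-01 also inhibits other kinases, including Src family members, and Src is needed for resorption. At 0.5 μM, a contribution to the resorption result is plausible. Loss of Src activity, however, typically leaves multinucleated, marker-positive cells that resorb poorly, so it would not readily explain mononuclear layers with low cathepsin K and MMP9.

I would read this result as real inhibition of RANKL-driven osteoclast differentiation by HG-9-91-01, with nonspecific toxicity an unlikely cause. The lost resorption most likely follows from the absence of osteoclasts. Report the confluence and RNA yields alongside the markers. If you want to attribute the effect specifically to salt-inducible kinases, add a structurally unrelated inhibitor or a knockout.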